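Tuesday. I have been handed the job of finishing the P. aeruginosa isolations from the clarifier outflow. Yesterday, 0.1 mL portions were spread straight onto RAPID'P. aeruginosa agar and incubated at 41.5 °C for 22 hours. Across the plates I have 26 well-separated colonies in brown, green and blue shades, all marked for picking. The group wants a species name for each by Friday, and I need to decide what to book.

Most people would subculture these for purity and run MALDI-TOF. Do I need anything before that? If they had grown on membranes, I would restreak them on the same selective agar, because roughly a quarter of presumptive effluent colonies fail on direct contact, nearly all of them other organisms. But mine come from spread plates. They have already grown on the agar itself, so that screen would repeat a test they have passed. I will subculture all 26 as usual, brown ones included, and book the identification for Thursday.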